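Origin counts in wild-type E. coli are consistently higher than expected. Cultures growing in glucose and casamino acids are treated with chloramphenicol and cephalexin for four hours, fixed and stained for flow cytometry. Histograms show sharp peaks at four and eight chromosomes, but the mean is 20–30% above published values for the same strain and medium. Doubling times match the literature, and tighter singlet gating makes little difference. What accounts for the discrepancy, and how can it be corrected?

The likeliest cause is continued initiation after chloramphenicol is added. Most published counts use rifampicin. Both drugs halt synthesis of the initiator DnaA, but chloramphenicol leaves transcription running, which probably helps cells that are nearly ready to fire their origins. Those rounds finish normally, moving cells from four to eight chromosomes while leaving the peaks sharp, so longer incubation won't help. A delay of about a third of a generation would explain your excess. The drugs may not differ this way in every strain or condition, so check in yours.

Split one exponential culture at an OD600 of about 0.15. Give half your usual chloramphenicol and half 300 µg/ml rifampicin, each added together with 36 µg/ml cephalexin. Shake for four hours at the growth temperature, then fix and stain in parallel. If rifampicin shrinks the eight-chromosome peak and restores the expected mean, switch to it. Treat your existing counts as upper bounds on origins per cell. Repeat the important measurements rather than applying a correction factor, since escape can vary with strain and growth conditions.

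If both halves remain high, check these in order:

- Rifampicin may also be allowing escape. Make a fresh stock, protect it from light and compare 150 with 300 µg/ml. Matching counts suggest the dose is sufficient, while a lower count at 300 means you need at least that much.
- The calculation or calibration may differ. Multiply each peak's chromosome number by its fraction of cells and sum the results. Confirm the peak identities against a slow-growing runout with one and two chromosomes, stained alongside.
- Your cells may really have more origins, since a longer replication or division period raises the count without changing doubling time. Match the published temperature and recipe, and maintain exponential growth for ten generations before sampling. If the difference persists, try the authors' isolate.

Weak cephalexin would lower the count by allowing division, while your gating and sharp peaks argue against doublets and incomplete runout.

For a drug-free check, measure the oriC/ter ratio by qPCR in untreated cells, normalised to a completed runout. This detects a longer replication period, though it does not give origins per cell directly.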